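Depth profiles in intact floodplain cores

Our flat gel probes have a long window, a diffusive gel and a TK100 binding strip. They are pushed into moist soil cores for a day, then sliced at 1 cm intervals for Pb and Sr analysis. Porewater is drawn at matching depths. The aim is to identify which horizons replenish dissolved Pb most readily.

1. Measure Pb resupply with a Chelex probe under matching conditions. TK100 releases protons, which probably free sorbed Pb and can raise readings about three to ten times.
2. Divide each slice's Chelex-derived concentration by porewater Pb, and rank horizons on that ratio. TK100 could create false peaks in weakly buffered layers.
3. Label unpaired TK100 profiles as upper bounds. The excess varies with the soil, so no single factor corrects it.
4. Retain TK100 for Sr and isotope ratios, because Chelex holds Sr poorly against competing cations.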